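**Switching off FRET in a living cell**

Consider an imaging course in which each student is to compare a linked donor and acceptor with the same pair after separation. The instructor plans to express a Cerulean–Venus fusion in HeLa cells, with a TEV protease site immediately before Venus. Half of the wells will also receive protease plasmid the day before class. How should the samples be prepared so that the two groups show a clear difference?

Most people would use the canonical site as it stands and add plenty of protease plasmid. In HeLa cells this gives only partial cleavage overnight. More than half of the FRET persists, cells vary widely, and Venus is lost relative to Cerulean. A tempting next move is to stabilize the released Venus by putting methionine at P1′, the position that becomes its N-terminus. Although tolerated in vitro, this substitution nearly abolishes cleavage in these cells.

The effective change lies just beyond the site. Keeping the P1′ glycine and following it directly with FLAG gives nearly complete cleavage with far less protease plasmid. The released Venus, which now carries the tag, is preserved.

For the class, the instructor should build this version and use human codon-optimized, C-terminally truncated TEV protease carrying S219V, T17S, N68D and I77V. Each well of about 500,000 cells receives 100 ng of reporter, with or without 100 ng of protease plasmid, and is imaged the next day, when the protease group should show FRET near zero.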